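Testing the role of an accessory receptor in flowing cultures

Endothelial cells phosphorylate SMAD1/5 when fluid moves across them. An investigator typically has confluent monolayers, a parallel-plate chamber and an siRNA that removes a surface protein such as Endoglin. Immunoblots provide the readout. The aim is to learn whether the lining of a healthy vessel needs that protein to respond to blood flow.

The medium largely decides the answer, because serum supplies the ligands BMP9 and BMP10. Estimate BMP9 by multiplying the serum fraction by roughly 0.5–15 ng/mL. Customary 0.2% serum falls below the 50 pg/mL that half-maximally activates ALK1, while 20% supplies 100–3,000 pg/mL. Accordingly, Endoglin knockdown weakens the 30-minute response in low serum but has no detectable effect in high serum.

Make unstarved cells in 20% serum the main condition. Compare knockdown with control at rest and at 1 and 30 dyn/cm², ramping up gradually for long high-shear runs. Collect lysates at both 30 minutes and 24 hours, since by the later time knockdown raises pSMAD1/5. Medium pretreated for 30 minutes with 50 ng/mL ALK1-Fc, a ligand trap, should remove that excess.

Keep starved cells in 0.2% serum as a secondary, acute comparison. A defect confined to them does not establish a physiological requirement.

This pattern rests on limited HUVEC work without confirmation in vessels. Serum also changes many things at once, so add BMP9 back to low serum to check the explanation.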